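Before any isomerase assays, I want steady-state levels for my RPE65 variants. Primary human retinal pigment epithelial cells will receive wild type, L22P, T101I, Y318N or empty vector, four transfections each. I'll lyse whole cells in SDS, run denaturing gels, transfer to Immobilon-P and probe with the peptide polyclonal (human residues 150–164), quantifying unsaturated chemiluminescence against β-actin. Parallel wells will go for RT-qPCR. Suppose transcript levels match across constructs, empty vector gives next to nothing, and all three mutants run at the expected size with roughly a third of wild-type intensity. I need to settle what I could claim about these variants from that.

I'll follow one mutant molecule through. It is translated from a message as abundant as wild type's, then folds, aggregates or gets degraded. At harvest, SDS rapidly halts turnover. Could it be hiding in an aggregate? Two-thirds would have to escape the band, which seems unlikely with whole cells dissolved in SDS and no mild-detergent pellet discarded.

Next it runs unfolded, transfers much as wild type does, and meets the antibody. Could it be recognised less well? That would require a threefold loss of binding for each mutant. But residues 22, 101 and 318 all lie far from 150–164, so every variant presents the same peptide, and denaturation removes the folding differences that might mask it. I can dismiss that, and the empty vector shows that endogenous RPE65 contributes almost nothing.

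I would claim that L22P, T101I and Y318N each lower steady-state RPE65 protein to roughly a third of wild type in these cells, through a post-transcriptional effect. Misfolding with faster degradation is my likeliest explanation, though I would need a chase to distinguish it from reduced translation. Catalytic competence remains open, so I would normalise the coming isomerase measurements to RPE65 protein.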